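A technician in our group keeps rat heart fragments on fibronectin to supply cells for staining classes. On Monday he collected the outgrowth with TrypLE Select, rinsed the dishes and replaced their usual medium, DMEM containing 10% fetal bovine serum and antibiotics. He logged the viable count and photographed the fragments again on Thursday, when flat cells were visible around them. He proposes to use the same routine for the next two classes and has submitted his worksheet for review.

Harvesting, rinsing and refeeding is the standard routine, and its weak point is that it includes no separate step to restore the growth surface. That can matter under serum-free conditions. A few minutes of TrypLE appears able to remove fibronectin, leaving later outgrowth unable to hold on, and washing does not repair the loss. Although that explanation rests on little direct evidence, fresh fibronectin is a sensible precaution in those cultures.

This worksheet specifies 10% fetal bovine serum. Replacement attachment proteins therefore arrive with the medium, and the weakness should not affect his dishes. The flat cells in Thursday's photographs are what one would expect on an adhesive surface. The routine can be approved without a recoating step.

For each class, he should continue as follows.

1. He waits until the outgrowth is nearly confluent, allowing roughly a week but judging by the microscope.
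2. He removes the spent medium and washes with calcium- and magnesium-free saline.
3. He incubates the dish with 1× TrypLE Select at 37°C, ending the treatment when the cells release and keeping it within about seven or eight minutes.
4. He dilutes the suspension, transfers it to a tube and records the viable count.
5. He rinses out the remaining enzyme, pipetting against the wall so that the fragments stay put.
6. He adds the same serum-containing medium and returns the dish to the incubator.

His habit of photographing the cultures between collections is worth keeping, because it shows whether the next batch will be ready in time. Yields may vary as fragments age or become dislodged, so he should decide how many coverslips to seed from each day's actual count.

The worksheet would need another look if the group moved these cultures to a serum-free formulation. With the present medium, he can prepare both classes as proposed.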